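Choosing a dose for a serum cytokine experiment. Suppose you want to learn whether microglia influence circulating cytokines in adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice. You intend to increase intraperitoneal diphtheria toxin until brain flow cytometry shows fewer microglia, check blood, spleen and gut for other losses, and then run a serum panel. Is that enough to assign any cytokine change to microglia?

Problem: That survey omits the lung. In this cross, 50 ng depletes lung interstitial macrophages within a day and leaves microglia intact. At 500 ng, microglia decline by day 3, but interstitial macrophages and some lung monocytes go too. Serum Ccl2 rises even at the lower dose.

What to try: Expect lung loss and run 50 ng beside your working dose, with injected receptor-negative littermates for each. This is a reasonable first control, though its worth remains unproven. At 24 hours, count CD11b-positive, CD64-positive lung cells, keeping CD11c-high alveolar macrophages and CD64-negative monocytes separate. Verify that low-dose microglia are intact on day 3 and at serum collection, and that high-dose microglia have fallen.

Interpretation: A cytokine that shifts at 50 ng only in receptor-bearing mice can shift without microglial loss. That does not identify the lung as its source, particularly as liver Kupffer cells also increase. A shift seen only at 500 ng might come from lost monocytes or more severe lung depletion.

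Action: Run the panel on all four groups, and reserve microglia-specific claims for a validated, more selective method.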